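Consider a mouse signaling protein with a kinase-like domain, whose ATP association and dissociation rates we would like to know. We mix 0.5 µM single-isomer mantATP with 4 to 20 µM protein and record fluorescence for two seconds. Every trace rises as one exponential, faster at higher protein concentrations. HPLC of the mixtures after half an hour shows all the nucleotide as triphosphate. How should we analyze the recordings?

With labeled ATP and excess protein, it is worth asking whether anything could be subtracting from the signal. That happens when an enzyme cleaves the nucleotide during the recording and lets the diphosphate go. The released label dims, and the loss can cancel a small rise from a conformational change. For such an enzyme, you would pick an analog whose diphosphate Kd is well below the enzyme concentration, and use a slowly hydrolyzed version to put the steps in order.

Now look at our HPLC result. The nucleotide is intact after half an hour, and we record for two seconds. There is no diphosphate to lose. Screening product affinities would add nothing, and neither would ATPγS. We keep mantATP and carry out the ordinary binding analysis.

First, fit each trace to F(t) = Ffinal − A × exp(−kobs × t), and inspect the residuals for systematic departures. Protein is in at least eightfold excess, so treating its concentration as constant is reasonable.

Second, plot kobs against the protein concentration after mixing. If the points lie on a line, fit kobs = kon[protein] + koff. The slope is the association rate constant, and the intercept estimates the dissociation rate constant. If the plot bends toward a plateau, consider a two-step binding model.

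Third, measure dissociation directly, because an extrapolated intercept is often imprecise. Mix the preformed complex with a large excess of unlabeled ATP and fit the decay. Doubling the competitor should leave its rate unchanged.

Fourth, calculate Kd = koff/kon and compare it with an equilibrium titration.

If the plot is linear and these estimates agree, report that one-step binding describes the data over this concentration range. As usual, state that the constants are for mantATP, since a label can alter binding. The single rise can be taken at face value here.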